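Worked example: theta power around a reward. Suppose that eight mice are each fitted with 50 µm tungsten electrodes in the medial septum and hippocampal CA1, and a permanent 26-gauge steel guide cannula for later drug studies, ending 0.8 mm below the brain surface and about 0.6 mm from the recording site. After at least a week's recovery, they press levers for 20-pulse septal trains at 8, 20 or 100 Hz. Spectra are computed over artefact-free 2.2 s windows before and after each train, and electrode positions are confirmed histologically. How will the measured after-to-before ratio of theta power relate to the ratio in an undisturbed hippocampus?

The guide cannula is the detail to examine, since 26-gauge tubing is about 0.46 mm wide and leaves a lesion with a glial scar. However, at 0.8 mm deep it ends in the overlying cortex or near the white matter, while the mouse CA1 pyramidal layer lies at roughly 1.2 to 1.4 mm. The strongest tissue reaction extends roughly 0.1 to 0.2 mm, well short of a recording site 0.6 mm away, and the septal fibres arriving through the fimbria and fornix are spared. The 50 µm wires cause little damage themselves.

Suppose the scar or the steel nevertheless changed the recorded amplitude. That factor would be the same in two windows only seconds apart, so it would cancel in their ratio. To distort the ratio, the implant would have to change how the theta circuit responds to stimulation, which a small cortical lesion is unlikely to do.

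The measured ratio should therefore closely match that of an undisturbed hippocampus given the same trains, and can be compared directly across 8, 20 and 100 Hz.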